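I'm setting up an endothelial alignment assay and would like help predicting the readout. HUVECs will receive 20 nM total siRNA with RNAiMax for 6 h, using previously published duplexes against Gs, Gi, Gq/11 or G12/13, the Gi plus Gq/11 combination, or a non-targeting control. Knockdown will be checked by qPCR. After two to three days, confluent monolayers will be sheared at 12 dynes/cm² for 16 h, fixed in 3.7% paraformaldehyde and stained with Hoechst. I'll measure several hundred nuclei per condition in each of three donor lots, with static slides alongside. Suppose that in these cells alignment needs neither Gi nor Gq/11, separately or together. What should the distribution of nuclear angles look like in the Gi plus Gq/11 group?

Let's define our angle as the one between each nucleus's long axis and the flow, folded into 0 to 90 degrees. Random orientation gives us a flat histogram, with a mean near 45 degrees and a third of nuclei within 30 degrees. Sixteen hours at 12 dynes/cm² normally aligns confluent HUVECs, and their nuclei follow.

Could the combined siRNAs spoil that through toxicity or off-target silencing? They would have to thin the monolayer or substantially suppress something alignment needs. We are holding total siRNA at a modest 20 nM, with a short exposure and days of recovery, so the combination carries no extra load and each duplex is more dilute. A sequence-specific effect remains possible, but is unlikely to flatten the distribution, and our nuclear counts would reveal appreciable cell loss.

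So, if neither Gi nor Gq/11 is needed, we expect the sheared combination group to peak near 0 degrees, with a mean well below 45 degrees and a spread much like the sheared non-targeting control in each donor lot. Static slides should stay roughly flat when pooled across fields.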